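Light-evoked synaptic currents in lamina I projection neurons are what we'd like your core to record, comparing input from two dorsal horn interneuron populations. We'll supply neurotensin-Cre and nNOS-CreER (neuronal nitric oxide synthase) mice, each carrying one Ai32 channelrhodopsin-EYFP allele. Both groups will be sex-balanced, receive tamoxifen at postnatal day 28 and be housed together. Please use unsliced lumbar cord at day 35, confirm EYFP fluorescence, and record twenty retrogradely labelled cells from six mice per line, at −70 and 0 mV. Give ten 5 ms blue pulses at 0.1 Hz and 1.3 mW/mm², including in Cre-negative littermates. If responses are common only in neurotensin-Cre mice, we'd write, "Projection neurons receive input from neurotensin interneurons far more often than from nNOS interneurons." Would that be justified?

A light-evoked current requires an interneuron to express channelrhodopsin, release transmitter when illuminated, and connect directly or indirectly to the recorded cell. Your sentence concerns the last step, but failure at either earlier one would give the same flat trace.

Cre-negative littermates cover responses to light alone, and recording at both −70 and 0 mV should reveal inhibition as well as excitation. Unsliced cord attenuates blue light, but the two populations lie at broadly overlapping depths, so depth alone is an unlikely reason for only one to respond.

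The expression histories differ much more. Neurotensin-Cre acts without tamoxifen, so those cells can accumulate channelrhodopsin for weeks. In nNOS-CreER mice, induced expression begins only after day 28, leaving at most seven days for protein from one allele to build up and reach the axons. Giving both groups tamoxifen does not equalize this. At a modest 1.3 mW/mm², further weakened by tissue, neurotensin cells could fire while well-connected nNOS cells remain below threshold. Visible EYFP would not exclude that, because a fluorescent cell can still have too little photocurrent to spike. Tamoxifen may also recombine only a fraction of nNOS cells, leaving the others' connections invisible. Recording more projection neurons would fix neither problem.

The sentence would therefore not be justified as the experiment stands. Before the main series, we should record from EYFP-positive interneurons in both lines, cell-attached and at representative depths in unsliced cord, to see whether your pulses reliably evoke spikes. We should also measure what fraction of each marker-defined population expresses the reporter. If recruitment and coverage are high and comparable, the comparison can proceed. If the nNOS line falls short, its induction needs to be earlier or more complete before silence can be read as infrequent input.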